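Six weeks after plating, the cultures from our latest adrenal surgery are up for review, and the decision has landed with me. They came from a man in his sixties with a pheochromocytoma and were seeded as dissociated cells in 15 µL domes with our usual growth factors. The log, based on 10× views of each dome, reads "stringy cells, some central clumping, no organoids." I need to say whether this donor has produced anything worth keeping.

That log only tells me about the matrix. Pheochromocytoma cells can crawl out and form organoids on the surrounding floor, starting around the second week. The stringy cells and clumping sound like the internal web drawing together into a dense cluster. A productive well could therefore have earned exactly this entry.

Before anyone changes the medium, I'll take wall-to-wall 4× scans at floor level and up through the dome, then examine candidates at 20×. The outside growth has been described only narrowly, so I won't assume it is there. Outside organoids, organoid-like structures inside and dense clusters each get their own column. I'll apply our common size cutoff, exclude dense clusters and known plated aggregates, and divide by viable cells seeded.

Even empty scans won't make me discard the plate yet, because first passage can take five to nine weeks. I'll rescan weekly, feed by hand away from any organoids and check what I remove. If we harvest, I'll collect the medium and floor washings first and keep the central clumps in a separate tube.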